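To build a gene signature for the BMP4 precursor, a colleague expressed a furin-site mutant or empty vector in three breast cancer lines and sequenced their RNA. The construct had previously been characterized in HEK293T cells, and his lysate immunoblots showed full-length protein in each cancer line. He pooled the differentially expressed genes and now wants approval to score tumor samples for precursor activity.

These expression changes reflect every form of BMP4 the cells make. A mutant that resists cleavage in HEK293T might be cut at another site in a different host, unseen in lysates, so the signature could reflect mature BMP4. Before scoring tumors, he should scan the whole precursor for arginines separated by two residues. He should then blot reduced medium from vector, wild-type and mutant cultures of each line, alongside HEK293T, and compare mature / (mature + precursor) within lines. Only lines where the mutant yields negligible mature protein should contribute to the signature.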